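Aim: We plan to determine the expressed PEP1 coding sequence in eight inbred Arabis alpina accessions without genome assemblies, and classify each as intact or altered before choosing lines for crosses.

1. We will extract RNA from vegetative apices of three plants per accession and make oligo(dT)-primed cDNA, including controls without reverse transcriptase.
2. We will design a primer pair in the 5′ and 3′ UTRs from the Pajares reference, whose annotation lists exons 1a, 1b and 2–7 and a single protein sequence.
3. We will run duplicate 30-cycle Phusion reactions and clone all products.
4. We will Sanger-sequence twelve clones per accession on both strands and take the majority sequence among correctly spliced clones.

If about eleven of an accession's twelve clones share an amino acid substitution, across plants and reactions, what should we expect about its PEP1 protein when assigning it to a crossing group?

Eleven matching clones from separate plants and reactions would convince me that the substitution is real. Phusion errors would not recur that consistently, the controls and spliced junctions exclude genomic DNA, and inbreeding makes ordinary heterozygosity unlikely.

What stops me is the annotation of exons 1a and 1b. In a MADS-box gene of this kind, the first coding exon normally supplies the DNA-binding domain. Two first exons with one listed protein suggest a tandem duplication, with either copy joining exons 2 to 7. They could encode identical proteins in Pajares yet have mutated independently elsewhere. An inbred plant could then make both altered and intact PEP1, and the twelfth clone might represent the intact form.

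I next ask whether twelve clones are enough to tell. A transcript making up a tenth of the product would be missed about 28% of the time. More clones would reduce that risk, but only for transcripts the primers amplify. If the 5′ primer favours one first exon, further sequencing just confirms the same bias, as do the duplicate reactions. Nor do I expect flowering repression to follow clone proportions, since a modest amount of intact protein might be sufficient.

The position of the substitution therefore matters most. If it lies in exons 2 to 7, both transcripts should carry it, and I would expect an altered protein, though not necessarily an inactive one. If it lies in the first exon, I would expect it to affect only one copy, leaving a real possibility of functional PEP1 from the other. I am fairly confident about this ambiguity, although I cannot tell whether every accession retains and expresses both copies.

I would not assign an accession to the altered group by majority sequence alone. For a first-exon change, I would provisionally expect a mixture of altered and intact protein. Before crossing, I would amplify and sequence the 1a and 1b transcripts separately, and check both exons in genomic DNA so that a missing product is not mistaken for a missing copy. An accession would count as wholly altered only if no expressed form is intact.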